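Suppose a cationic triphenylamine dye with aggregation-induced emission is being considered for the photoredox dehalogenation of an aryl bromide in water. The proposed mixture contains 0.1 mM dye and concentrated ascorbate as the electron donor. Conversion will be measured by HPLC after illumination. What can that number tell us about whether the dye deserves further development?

Start with how product arises. To a first approximation,

rate = k(dissolved) × C × (1 − f) + k(aggregated) × C × f,

where C is total dye concentration, f is the aggregated fraction, and each k describes one form's activity under the lamp. When f is near zero, conversion says nothing about k(aggregated).

That situation really occurs. A cationic distyrylanthracene iodide at 0.1 mM stays dissolved in 1 M ascorbic acid and yields no detectable hydrogen with platinum, although its aggregates are active. Concentrated donor therefore cannot guarantee a large f.

It follows that you must try to raise f while holding C fixed. Prepare two complete reaction mixtures. Add 25 µL of 1 M NaI per mL of final mixture to one and equal water to the other, without heating. Compare ultraviolet-excited glow and scattering to judge assembly, then compare conversion.

Iodide may or may not help this triphenylamine, so retain it only if conversion improves. Otherwise, if the unsalted mixture is dim and clear, try hexafluorophosphate, concentrated NaCl or more dye. Decide on further development once you have conversion from an aggregated sample.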